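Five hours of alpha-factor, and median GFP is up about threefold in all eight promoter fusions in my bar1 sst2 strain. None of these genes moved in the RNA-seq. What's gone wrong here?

Most likely both measurements are right. Alpha-factor can raise GFP per cell regardless of promoter, and five hours in a sensitized bar1 sst2 strain could well give threefold. The boost accompanies enlargement and shmooing, but its mechanism is unsettled, and preventing arrest by deleting FAR1 doesn't remove it. Like true induction, it grows with dose and needs Ste12, so neither test separates them. RNA-seq measures each transcript as a share of the total, so it would stay flat. Eight promoters rising equally strongly suggests a general effect like this.

You can check with the data you have. Assuming these are cytometry files, divide background-subtracted GFP by side scatter on a linear scale and recalculate the fold changes. Values near one mean no detectable specific regulation. Scatter is an imperfect measure of shmoo volume, so if the result is ambiguous, image some cells and divide total fluorescence by estimated volume.

Two smaller contributions are worth checking. Autofluorescence rises in large arrested cells, which matters for dim fusions, so treat the untagged parent identically and subtract its signal for each condition. Clumps can also be counted as single bright events, so sonicate briefly and gate on singlets, keeping the shmoos.

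For the repeat, sample at 0, 30, 60 and 90 minutes, before the size difference becomes extreme. Around 10 nM alpha-factor should be ample for this strain. Include a FUS1 fusion as a positive control and ACT1 and PGK1 fusions to show the nonspecific rise. Check that scatter normalization brings those two near one, and cross-check by dividing each raw fold change by theirs at the same dose and time. Report raw and corrected values. You can also integrate a constitutive mCherry into each strain and report the green to red ratio per cell, which should largely cancel the boost.

If an increase survives that correction, run RT-qPCR for GFP and the native transcripts from the same culture, at both five hours and your RNA-seq time point. A rise in GFP mRNA alone points to the shared vector or integration site, while a late rise in both suggests the sequencing sampled a different stage. If both are flat, trust the RNA-seq.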